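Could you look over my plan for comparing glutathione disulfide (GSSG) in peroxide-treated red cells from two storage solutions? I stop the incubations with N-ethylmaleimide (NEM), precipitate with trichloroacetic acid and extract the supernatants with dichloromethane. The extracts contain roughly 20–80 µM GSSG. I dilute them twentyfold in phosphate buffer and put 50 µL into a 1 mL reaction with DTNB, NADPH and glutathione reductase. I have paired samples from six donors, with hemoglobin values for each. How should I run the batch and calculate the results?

Your preparation can stay as it is, including the dichloromethane.

The extraction solvent becomes a concern when scarce GSSG forces you to fill a large part of the reaction, say a third, with extract. Dichloromethane then costs about half the cycling rate, probably because some remains dissolved in the water and inhibits the reductase. Octanol is the remedy in that case. You dilute twentyfold and then twentyfold again, so the original extract is only 0.25% of your reaction. That is over a hundred times less carryover, and it gives you no reason to change solvents.

I would run the batch as follows.

1. Stop all incubations on schedule and keep the NEM exposure short and uniform, since prolonged exposure slowly modifies GSSG.
2. Precipitate and extract as usual. Keep the upper aqueous layer, because dichloromethane sinks.
3. Take a blank and GSSG standards spanning 10–100 µM through the same acid treatment, extraction and dilutions. Your samples will be at about 50–200 nM in the cuvette.
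4. Bring the buffer, standards and samples to one temperature, as each degree changes the rate by several percent.
5. Add DTNB and NADPH to 0.15 mM each, start with reductase at 0.2 U/mL final, and record absorbance at 412 nm for two minutes. Run each donor's pair together, in duplicate.
6. Subtract the blank slope from every rate, and confirm that the standards give a straight line with this enzyme lot.
7. Divide each net rate by the calibration slope. If you plot the standards at their concentrations before dilution, this gives the extract concentration directly, so do not multiply by 400 again.
8. Correct for the dilution during stopping and precipitation, normalize to hemoglobin, and analyze the six paired differences.

Include your usual spiked sample to confirm recovery. If it is within your normal limits, report the values as calculated.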